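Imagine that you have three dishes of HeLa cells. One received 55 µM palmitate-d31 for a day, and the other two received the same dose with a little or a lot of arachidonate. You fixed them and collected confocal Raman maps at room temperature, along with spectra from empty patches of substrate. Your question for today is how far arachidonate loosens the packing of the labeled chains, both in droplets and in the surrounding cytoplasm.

These spectra arise because cells build the deuterated chains into their lipids. Straight chains give a narrow C–D peak near 2100 cm⁻¹, and disorder broadens it and moves it upward. With palmitate alone, droplets can become highly ordered.

You might try calibrating with palmitic acid-d31 in oleic acid, but those mixtures miss that ordered band. The liquid ones are too fluid, and those richer in palmitic acid seem to mix incompletely. So here is the choice that matters most: use phospholipids, DPPC-d62 with unlabeled DOPC, even though droplets are mostly neutral lipid. They span nearly everything you will see.

Call the DOPC/DPPC-d62 ratio x. Prepare it from 0 to 8 in half steps in chloroform, dry spots on calcium fluoride, and measure about ten positions on each at room temperature. Make sure the positions agree and the series matches droplets from your contrasting dishes.

Next, crop to 2000–2300 cm⁻¹, remove the slope, and normalize. At every wavenumber, regress intensity on x with piecewise cubic Hermite polynomials, placing knots at 0, 2, 4, 6 and 8. That gives you y(x). Mask weak pixels, and fit the rest by least squares to αy(x) + βb + γν + δ, where b is your background, ν is wavenumber, and α and β cannot be negative.

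Expect palmitate-only droplets near 0, cytoplasm around 2–4, and droplets rich in unsaturated fat up to 5–8. If you want gauche/trans ratios, simulate matching bilayers and fit p + rxⁿ/(q + xⁿ), assuming conformation governs the band. That curve flattens, so make little of differences at high x.

Finally, look at your residuals. A droplet peaking below pure DPPC-d62 is out of range. Remember that x indexes order and does not measure composition or viscosity. Its support is mainly overlays in fixed HeLa cells, so take tolerances from your own replicates.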